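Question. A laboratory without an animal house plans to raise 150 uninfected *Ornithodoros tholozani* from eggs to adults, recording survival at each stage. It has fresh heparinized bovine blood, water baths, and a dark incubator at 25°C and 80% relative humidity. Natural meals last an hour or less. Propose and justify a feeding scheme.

Model answer. The scheme must serve animals of very different sizes. Methods that suit grown individuals may be physically unusable by hatchlings, and because development is sequential, failure at the beginning blocks everything afterwards.

The brief natural meal suggests a brief membrane feed throughout. However, this tick's larvae do not readily feed that way, probably being too small to attach. Few would become nymphs, and losses from hunger could be mistaken for poor viability.

Membranes should therefore be reserved for nymphs and adults, for an hour at 37°C, with the film perforated for first-stage nymphs. Larvae should be immersed, since they are known to survive and engorge in blood. At 14–32 days after hatching, place five in 100 µL of the blood overnight at 35°C. Wash them three times with phosphate-buffered saline, dry them, and incubate the engorged ones singly in ventilated tubes to moult.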